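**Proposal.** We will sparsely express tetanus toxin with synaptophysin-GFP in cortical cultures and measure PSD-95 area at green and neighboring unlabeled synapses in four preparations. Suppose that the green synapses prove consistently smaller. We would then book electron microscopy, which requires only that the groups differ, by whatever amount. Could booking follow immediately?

**Review.** Assigning groups by an all-or-nothing label can misplace real cases, much as deleting every gene-function category filed under a "non-plant" heading discards real plant biology. Here, toxin can cleave the release protein VAMP2 in terminals with no detectable GFP, so even a strict cutoff admits silent controls. An effect size or a null would therefore call for comparison with green synapses in reporter-only sister cultures.

To mislead this decision, however, the mixing would have to create a difference, and it only makes the groups more alike. You are supposing a difference that survives any dilution, and its size is irrelevant to the booking. In that event, accept the neighbor comparison and reserve the microscope.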